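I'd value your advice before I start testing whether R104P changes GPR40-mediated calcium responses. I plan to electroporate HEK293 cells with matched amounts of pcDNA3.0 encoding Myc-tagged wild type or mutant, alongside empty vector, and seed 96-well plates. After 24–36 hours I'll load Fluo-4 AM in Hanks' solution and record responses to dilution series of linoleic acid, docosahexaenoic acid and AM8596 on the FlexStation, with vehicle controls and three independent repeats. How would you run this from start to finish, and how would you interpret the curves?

My first thought is that Arg104 is the conserved arginine at the cytoplasmic end of helix 3, where the receptor engages its G protein. A proline there removes that side chain and disturbs the helix, so I would expect coupling to suffer whichever agonist is bound.

Could the mutant simply make less protein? Matched DNA doesn't guarantee matched expression, but the promoter, tag and nearly all the coding sequence are identical. Overexpression and an amplified calcium signal also usually provide receptor reserve. A twofold shortfall might shift or lower a curve, whereas flattening it would probably take roughly a tenfold loss or more. That seems less likely than defective coupling, and the Myc tag makes it easy to check. I also wonder about fatty acids raising calcium independently of GPR40, but this mainly affects the highest concentrations, and your empty vector will reveal it.

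I would therefore go ahead. Seed roughly 30,000 to 50,000 cells per well on poly-D-lysine, keeping some for Myc staining, on intact cells if the tag is extracellular. Load 2 to 4 μM Fluo-4 AM for 45 minutes at 37°C, then wash into calcium-containing, albumin-free Hanks' solution. Prepare fresh half-log dilutions at constant DMSO, up to about 100 μM for the fatty acids and 10 μM for AM8596. Read at 485/525 nm for 20 seconds before addition and about 100 seconds afterwards, with ATP wells confirming that the cells respond. Fit vehicle-corrected peak ΔF/F0 for each repeat, scaling to the wild-type maximum. I expect concentration-dependent wild-type responses, with micromolar fatty acid potencies, and mutant curves near empty vector for all three agonists. With comparable surface staining, I would read that as loss of signalling and assign no EC50 to flat curves. A rightward shift or lower plateau would indicate partial impairment.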